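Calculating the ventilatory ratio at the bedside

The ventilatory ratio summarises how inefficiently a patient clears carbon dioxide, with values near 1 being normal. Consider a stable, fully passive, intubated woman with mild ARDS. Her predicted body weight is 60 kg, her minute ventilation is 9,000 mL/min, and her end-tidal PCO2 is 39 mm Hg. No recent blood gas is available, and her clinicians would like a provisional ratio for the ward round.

The ratio equals minute ventilation × PaCO2 ÷ (predicted weight × 100 × 37.5), so any proportional error in PaCO2 passes straight into it. Substituting her end-tidal value gives 1.56, which probably flatters her lungs.

To obtain a better input, confirm that she can tolerate a pause. Without altering oxygen, set a rate of 10 and an inspiratory-to-expiratory ratio of 1:2, then hold inspiration for 10 seconds. Take PCO2 at the end of the ensuing 4-second exhalation, verify a plateau without breathing efforts, and resume her usual ventilation.

One might expect dead space to dilute this breath as much as any other. In fact, the average deficit disappears, probably through mixing, reopening and more complete emptying, and the reading overshoots PaCO2 by 1–2 mm Hg.

Suppose it is 51. PaCO2 is then about 50, and her original minute ventilation gives a ratio of 2.0. Measurement limits of roughly ±6.5 mm Hg translate to ±0.3.

Experience with this technique is limited, and it is unvalidated in severe ARDS, hypocapnia, circulatory instability and brain injury. Confirm consequential results with arterial blood.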